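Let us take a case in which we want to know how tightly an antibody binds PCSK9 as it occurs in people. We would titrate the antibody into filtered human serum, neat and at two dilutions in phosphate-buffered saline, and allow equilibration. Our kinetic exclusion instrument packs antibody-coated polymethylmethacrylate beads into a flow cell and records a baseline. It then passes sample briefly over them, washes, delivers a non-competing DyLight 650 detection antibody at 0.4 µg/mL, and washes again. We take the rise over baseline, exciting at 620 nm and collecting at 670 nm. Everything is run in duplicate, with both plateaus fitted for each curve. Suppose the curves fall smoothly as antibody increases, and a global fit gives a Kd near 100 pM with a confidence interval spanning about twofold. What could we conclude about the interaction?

We should first ask whether the signal really tracks free PCSK9, since serum has a fluorescence of its own. To distort the affinity, that fluorescence would have to be present when we read the beads, and it would have to change with the amount of antibody added.

Neither is likely here. Serum fluoresces mainly under ultraviolet and blue light, and only weakly when excited at 620 nm. We also take our reading after the sample has left the flow cell and the beads have been washed twice, so very little serum remains. Any residue should be the same at every point on a given curve, because the serum concentration stays fixed while only the antibody varies. It would lift the upper and lower plateaus equally, and since we fit both for each curve, it would drop out of the calculated free fraction, even if it differed between neat and diluted serum.

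We can therefore read the falling curves as the antibody occupying progressively more of the PCSK9. Contact with the beads is too brief for appreciable dissociation of the complexes, so capture samples the free antigen without disturbing the equilibrium. The detection antibody binds a separate site and simply reports how much was caught. The dilutions let the global fit separate affinity from antigen concentration: neat serum mainly tells us how much PCSK9 is present, while the more dilute curves carry more of the information about Kd. An interval bounded within about twofold indicates that the data do constrain it.

We can conclude that the antibody binds native human PCSK9 tightly, with a Kd in serum of about 100 pM at the temperature of the assay, and a plausible range of roughly 70 to 140 pM.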